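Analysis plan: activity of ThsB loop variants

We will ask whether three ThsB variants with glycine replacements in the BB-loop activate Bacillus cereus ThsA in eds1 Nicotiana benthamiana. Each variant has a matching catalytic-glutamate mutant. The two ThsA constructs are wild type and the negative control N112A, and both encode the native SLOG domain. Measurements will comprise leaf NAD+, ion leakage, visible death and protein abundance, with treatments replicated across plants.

A ThsA negative control needs testing for gain of function when it is made by altering the sensor pocket, since that domain may also keep the enzyme inactive. Here the sensor is intact in both constructs, and N112A disables catalysis itself. The controls can therefore be read in the ordinary way, and we will use a standard paired comparison.

1. We will express each ThsB variant alone and dilute it until it causes neither NAD+ loss nor death, going below OD600 0.01 if necessary. Its glutamate mutant will be used at the same density.

2. Every producer will be combined with each ThsA construct. ThsA will be delivered at OD600 0.4, and mixtures will be made up to 0.8 with empty vector. Wild-type ThsA alone, empty vector and constitutive SARM1 will provide reference patches. Patch positions will be randomized.

3. Discs will be collected at about 40 hours for NAD+ and immunoblots. Separate patches will supply ion leakage from day three and blinded death scores on days five to six.

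4. The primary outcome will be NAD+ with wild-type ThsA plus a variant, divided by NAD+ with wild-type ThsA plus that variant's dead counterpart, within the same plant. We will analyze log ratios with the plant as the replicate, report confidence intervals and adjust for the three comparisons. Readings below the quantification limit will be reported as bounds.

5. A variant will count as activating if its ratio is reliably below one, ThsA abundance is comparable, and its N112A patches retain NAD+ near the empty-vector level.

6. Leakage and death will be supporting outcomes, because tissue can survive partial depletion. A mild NAD+ decrease with wild-type ThsA alone will be treated as its usual basal activity.

Variants meeting these criteria will be reported as activators of ThsA in this host.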